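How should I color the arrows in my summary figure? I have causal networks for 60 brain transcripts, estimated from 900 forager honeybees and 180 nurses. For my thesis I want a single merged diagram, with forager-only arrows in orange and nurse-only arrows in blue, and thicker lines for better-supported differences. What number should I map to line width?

Best answer: You have five times as many foragers, so overlaying the graphs would paint weak shared arrows orange. Use edge frequencies across refitted resamples, with a separate recipe per color.

For orange widths, bootstrap both groups at full size and take forager minus nurse frequency. Downsampling foragers here usually costs more signal than it removes bias.

For blue widths, take the nurse bootstrap frequency minus the frequency across repeated draws of 180 foragers without replacement. Matching here sacrifices no nurse information and typically ranks as well or better by AUROC.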